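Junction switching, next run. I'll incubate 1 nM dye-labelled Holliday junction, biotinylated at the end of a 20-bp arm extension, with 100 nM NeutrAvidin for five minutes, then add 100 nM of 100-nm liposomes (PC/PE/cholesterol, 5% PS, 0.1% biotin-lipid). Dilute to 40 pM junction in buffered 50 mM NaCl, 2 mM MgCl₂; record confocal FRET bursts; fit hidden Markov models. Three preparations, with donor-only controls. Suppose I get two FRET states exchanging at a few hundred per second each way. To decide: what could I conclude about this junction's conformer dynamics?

During the first five minutes, each junction meets a hundredfold excess of NeutrAvidin, so it almost always binds a protein carrying no other junction. That complex then attaches to a liposome bearing roughly 40 outward-facing biotins. With one junction per hundred liposomes, double occupancy is rare, and the biotin linkage survives dilution and the wait before measurement.

The tethered junction could be hindered by the membrane or stick to it. To change the interpretation, such contact would have to occupy a substantial fraction of its time or favour one conformer. However, the extension holds it roughly 7 nm further from the protein, and the 5% PS surface is negatively charged, like the DNA. Magnesium can promote DNA adsorption to lipids, but at 2 mM in 50 mM NaCl on a fluid, mildly anionic bilayer, this should be weak. The arms remain free to restack, with magnesium favouring the stacked forms.

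The junction then drifts through the laser focus, where it must stay long enough to be seen switching. Free DNA would leave in roughly a millisecond or less, but a 100-nm liposome diffuses at roughly 4 µm²/s, giving transits of several to tens of milliseconds. Dwell times of roughly 2–5 ms therefore allow transitions within many bursts. At 40 pM, two junctions seldom share the focus. Acceptor blinking could mimic a second state, but that state would coincide with the donor-only signal and be recognisable.

Two states distinct from donor-only would support the conclusion that this junction exchanges between its two stacked-X conformers at a few hundred per second each way in this buffer. Similar forward and reverse rates imply comparable populations and a free-energy difference within about kT. The open intermediate is too brief to resolve, and the rates should reasonably represent the untethered junction at the same temperature and magnesium concentration.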